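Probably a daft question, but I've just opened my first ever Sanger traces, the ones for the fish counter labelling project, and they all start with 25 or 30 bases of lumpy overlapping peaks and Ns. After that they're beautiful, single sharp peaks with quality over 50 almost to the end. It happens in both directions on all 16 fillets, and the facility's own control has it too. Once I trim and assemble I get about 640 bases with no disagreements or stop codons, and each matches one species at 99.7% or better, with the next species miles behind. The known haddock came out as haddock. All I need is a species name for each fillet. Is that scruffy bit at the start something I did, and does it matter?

It's nothing you did, and it doesn't matter. Practically every Sanger read starts that way, because the shortest fragments don't separate cleanly in the capillary. That's why the facility's control has it too. You've trimmed it off, and the read from the opposite direction normally covers that stretch anyway.

About 640 bases with no disagreements or stop codons, a match of at least 99.7% with a clear gap to the next species, and a correct haddock control make these convincing identifications. There's nothing to rerun, so you can finish up:

1. Remove the primer sequences from each consensus if you haven't already, since they reflect the primers rather than the fish.
2. Record each fillet's scientific name, percentage identity and matching accession, along with the database and search date.
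3. Compare that name with the counter label using your country's official list of commercial fish names, as one market name can legally cover several species.

Keep the original trace files with any label photos, in case someone questions a mismatch.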